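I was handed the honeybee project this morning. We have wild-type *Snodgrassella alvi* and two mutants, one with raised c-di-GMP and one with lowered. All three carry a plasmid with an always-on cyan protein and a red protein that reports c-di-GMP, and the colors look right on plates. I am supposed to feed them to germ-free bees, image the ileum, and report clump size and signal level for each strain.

My high mutant will express the most reporter, so any side effect could loosen its clumps in particular, spoiling both measurements. Good plates cannot exclude that. Evidence for such disruption is limited, so I need to check in bees.

I'll make GFP-only versions of all three, feed separate bees the same dose, and dissect on the same schedule. Those bees will supply every size and count. Starting with the high mutant, I'll compare clump area, number and compactness between versions. I'll report background-corrected red/cyan only where they match, and mark the rest unmeasurable in the gut.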